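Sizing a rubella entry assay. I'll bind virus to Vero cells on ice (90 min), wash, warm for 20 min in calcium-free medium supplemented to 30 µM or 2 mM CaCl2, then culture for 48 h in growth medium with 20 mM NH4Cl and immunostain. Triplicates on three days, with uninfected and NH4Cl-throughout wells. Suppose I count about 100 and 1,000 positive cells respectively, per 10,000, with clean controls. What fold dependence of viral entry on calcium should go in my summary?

Following the virus through, both groups start with the same bound load, because calcium is varied only after binding and washing. During the 20 minutes of warming, each particle can detach, remain on the surface, be internalised without fusing, or fuse and deliver its genome. Only the last should produce a stained cell.

The main concern is the virus left unfused, since growth medium restores calcium and could let the low-calcium group catch up. However, 20 mM NH4Cl raises endosomal pH within about a minute, and rubella needs acid as well as calcium to fuse. Your clean NH4Cl-throughout wells show that the block holds. Any leak would have to contribute tens of positive cells per 10,000 to shift the ratio appreciably. The same block suppresses secondary infection, and any effect of NH4Cl on replication is shared by both groups.

Calcium carried over from binding could also raise the nominal 30 µM. A 1% carryover of ordinary medium would add roughly 20 µM, but a couple of calcium-free washes make that negligible.

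At the counting step, two successful entries into one cell score only once. With 1% and 10% positive, the Poisson correction gives about 0.010 and 0.105 infectious events per cell, moving the ratio only from 10 to 10.5. Cell division over 48 hours should affect both groups similarly.

You can report about tenfold: productive entry during a 20-minute window was roughly ten times higher at 2 mM than at 30 µM added calcium, a reduction of about 90% at the lower concentration. Keep the two concentrations and the time window in that sentence, and take the uncertainty from your three daily ratios.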